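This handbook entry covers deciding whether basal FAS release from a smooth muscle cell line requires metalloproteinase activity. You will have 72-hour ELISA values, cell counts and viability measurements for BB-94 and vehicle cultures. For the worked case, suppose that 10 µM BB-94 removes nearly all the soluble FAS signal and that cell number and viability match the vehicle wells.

1. Normalize FAS to cell number and review viability, since cell loss can mimic inhibition. Here the dose is non-toxic.
2. Judge the size of the effect. Weak inhibition would call for knockdown, because in primary human vascular smooth muscle cells ADAM17 depletion lowers FAS release that these drugs barely affect. Here inhibition is strong, so that concern does not apply.
3. Leave the enzyme unnamed, because BB-94 blocks many metalloproteinases.
4. Accept the screen, and record the release as metalloproteinase-dependent.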